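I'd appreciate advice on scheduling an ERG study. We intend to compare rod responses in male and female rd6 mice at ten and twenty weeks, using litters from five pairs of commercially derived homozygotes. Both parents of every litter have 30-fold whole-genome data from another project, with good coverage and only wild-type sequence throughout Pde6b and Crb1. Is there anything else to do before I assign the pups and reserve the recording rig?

You can go straight to scheduling. The concern with commercially derived rd6 mice arises when Pde6b has been checked only with an rd1 assay. That test examines exon 7 and can leave rd10, in exon 13, undetected. If both parents carry it, around a quarter of their pups lose the outer nuclear layer by six weeks and have no detectable scotopic response by ten, which would distort a comparison like yours.

Your genome data already answer that question. They cover the whole of Pde6b, including the rd10 position, and show wild-type sequence in both parents of every litter. None of these pups can inherit rd10 from them, and the same data exclude rd1 and Crb1 rd8. A separate Sanger reaction or an early OCT screen would add nothing to this decision.

Draw males and females from all five pairs, dark-adapt them overnight, and keep anesthesia, body temperature and recording time consistent. Account for litter and repeated measurements in the analysis, and reserve the rig for ten and twenty weeks as planned.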